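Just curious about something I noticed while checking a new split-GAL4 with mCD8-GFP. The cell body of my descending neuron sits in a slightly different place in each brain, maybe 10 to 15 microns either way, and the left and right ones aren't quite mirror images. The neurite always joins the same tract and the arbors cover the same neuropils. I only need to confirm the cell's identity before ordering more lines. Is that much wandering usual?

Yes, that's entirely normal. Fly cell bodies sit in the rind outside the neuropil and get jostled as the brain develops, so 10 to 15 microns is only a cell body or two of movement. The two sides develop separately and needn't mirror each other, and dissection and mounting add a little more variation.

The tract and the arbors are much better guides to identity, and yours are consistent. For a descending neuron, the other useful features are whether the axon crosses the midline and where it ends in the ventral nerve cord, since related types can look very similar in the brain.

I'd compare one or two of your best stacks with the published images, such as the descending neuron collection from Namiki and colleagues (2018) or the FlyLight split-GAL4 pages. Check that you have the expected number of cells per side, too. If there's a close lookalike, register an nc82-counterstained brain to the JRC2018 template and compare it with the connectome candidates using NeuronBridge or NBLAST. If the left and right arbors overlap too much to judge midline crossing, a few MultiColor FlpOut singles will resolve that.

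Otherwise, a good match by eye is enough to go ahead and order. NeuronBridge is also handy for finding other lines that label the same cell while you're making the list.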